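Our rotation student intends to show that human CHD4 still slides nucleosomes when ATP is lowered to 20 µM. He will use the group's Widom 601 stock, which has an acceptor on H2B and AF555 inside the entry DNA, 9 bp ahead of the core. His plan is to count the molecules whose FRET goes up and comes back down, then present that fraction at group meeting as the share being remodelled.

Counting up-and-down traces is what nearly anyone would try first, but here the count would be positive even at zero ATP. When CHD4 binds these nucleosomes, FRET rises roughly half as far as it does with ATP, and a similar share of the rises reset. He needs to compare their heights.

I would have him image enzyme without nucleotide and enzyme with non-hydrolysable AMP-PNP alongside his low-ATP sample. Whatever rise remains above both is the part he can attribute to hydrolysis.

The entry dye also lowers the extent of sliding, which he could mistake for an effect of scarce ATP. Reports vary between labs, so our stock needs its own check. He should run sliding reactions on it and on a matched dye-free batch, then stain them together on a native gel. A deficit that holds up on repetition indicates interference from the label.

For group meeting, he should replace the event count with rise heights for all three conditions and put the gel next to them.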